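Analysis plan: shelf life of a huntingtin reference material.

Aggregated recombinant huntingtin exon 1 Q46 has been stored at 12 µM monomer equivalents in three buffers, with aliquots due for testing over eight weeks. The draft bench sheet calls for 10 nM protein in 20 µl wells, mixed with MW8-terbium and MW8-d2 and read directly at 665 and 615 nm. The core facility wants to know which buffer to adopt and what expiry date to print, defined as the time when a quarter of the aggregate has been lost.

The working concentration will be raised to about 500 nM before any aliquots are used. This unwashed TR-FRET assay detects aggregates only above roughly 40 nM and spans about two log units. At 10 nM, intact and degraded material would probably both read as blank, so any expiry date would be fitted to noise. Picomolar sensitivity with MW8/MW8 requires the washed electrochemiluminescence format.

1. Scale the antibodies from 1 ng MW8-terbium and 10 ng MW8-d2 per 6 µl. Each 20 µl well will receive 3.3 ng and 33 ng.
2. Titrate fresh aggregates twofold from about 3 µM to about 20 nM final, with replicate blanks for each buffer. The 40 nM estimate rests on limited evidence and may shift with labeling, reader and aggregate structure.
3. Take the detection limit as the concentration whose 665/615 ratio equals the blank mean plus three standard deviations. Exclude any upper region where dilution raises the signal, since that suggests antigen excess.
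4. Fix a concentration high in the proportional region. Starting concentration multiplied by the smallest fraction to be measured must remain several times the limit. Following 500 nM down to 30% leaves 150 nM, which should suffice.
5. For 500 nM, resuspend each aliquot and dilute it twelvefold in buffer containing albumin and Tween-20. Combine 10 µl with 10 µl antibody mix, incubate for one hour at room temperature, and read.
6. Include uncleaved fusion protein and cleaved Q16 to check specificity.
7. Convert ratios to concentrations using standards on each plate, and divide by the day-zero value. Report readings under the limit as undetectable, without entering them as zero.
8. Estimate when each buffer's curve crosses 75%, with its uncertainty, and favor the buffer that crosses last. If a curve never crosses, claim only the eight weeks tested.

The expiry date will describe retention of MW8-detectable aggregate, which does not establish unchanged structure.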